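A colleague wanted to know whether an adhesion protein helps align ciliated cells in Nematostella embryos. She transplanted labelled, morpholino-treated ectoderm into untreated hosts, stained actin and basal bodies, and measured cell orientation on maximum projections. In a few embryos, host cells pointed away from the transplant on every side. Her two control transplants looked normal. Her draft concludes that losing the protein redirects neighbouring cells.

The conclusion has to wait until she checks how the transplants healed. In Clytia, an incompletely integrated graft can act as an aboral pole and turn distant host cells without any candidate knockdown, probably through strain or altered adhesion. That evidence is thin, and Nematostella may differ, but two clean controls cannot exclude an occasional artefact.

Projections hide bulges, so she needs deep actin stacks of uncompressed embryos, including more matched controls. With the basal body channel hidden, she should inspect side and surface views against ungrafted ectoderm. Any transplant that protrudes, forms a rosette, or has a smooth border ringed by elongated cells gets flagged. Only flush, unflagged transplants should inform the claim about the protein. She should analyse the others separately and report their frequency per treatment, because losing an adhesion protein could itself impair healing.

If the radial pattern persists around flush knockdown transplants and is absent from controls, it may be real. She can then seek it in flat mosaics made by injecting one blastomere with morpholino and tracer.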